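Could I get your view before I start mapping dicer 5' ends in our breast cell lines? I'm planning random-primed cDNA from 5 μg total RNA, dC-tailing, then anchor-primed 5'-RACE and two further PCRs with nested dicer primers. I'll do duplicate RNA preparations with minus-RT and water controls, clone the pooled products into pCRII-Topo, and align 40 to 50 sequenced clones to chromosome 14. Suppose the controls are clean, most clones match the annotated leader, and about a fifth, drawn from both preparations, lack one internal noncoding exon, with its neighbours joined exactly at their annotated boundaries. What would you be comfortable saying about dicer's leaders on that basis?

My first thought is whether the shorter form could have arisen in the tube, since reverse transcriptase can jump across folded RNA and nested PCR can amplify a rare accident. But such jumps tend to occur at short repeats and have no particular reason to land on both annotated splice boundaries. You have an exact junction in two independent RNA preparations, with clean controls. Genomic DNA wouldn't give joined exons, and premature stopping would shorten the 5' end without removing an internal exon. That leaves splicing as the convincing explanation.

A fifth means roughly eight to ten clones, so it is no stray sequence, though three rounds of PCR and cloning can favour shorter products, and I would report that figure as a clone frequency.

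I'd be comfortable saying that these cells make dicer transcripts with at least two leaders, the annotated one and an alternatively spliced form that skips an internal noncoding exon. The skip shortens the 5' untranslated region and leaves the encoded protein unchanged.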